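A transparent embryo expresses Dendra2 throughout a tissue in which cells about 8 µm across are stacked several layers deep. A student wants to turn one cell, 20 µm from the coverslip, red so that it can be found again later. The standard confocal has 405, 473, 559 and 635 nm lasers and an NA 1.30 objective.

**Labeled cells lie above and below the target. Why does that matter?**
Even weak 405 nm light converts along its whole cone, reddening them too.

**What should the student do instead?**
Use primed conversion. At NA 1.30, scan inside the soma at top speed with 473 nm (2–4 µW at the sample) and 635 nm (1–2 mW) simultaneously.

**Are beam-separating optics necessary?**
No. Conversion concentrates at the shared focus, roughly 4–8 µm deep, probably because it needs both colors. Those widths come from gels, so confirm in side views.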